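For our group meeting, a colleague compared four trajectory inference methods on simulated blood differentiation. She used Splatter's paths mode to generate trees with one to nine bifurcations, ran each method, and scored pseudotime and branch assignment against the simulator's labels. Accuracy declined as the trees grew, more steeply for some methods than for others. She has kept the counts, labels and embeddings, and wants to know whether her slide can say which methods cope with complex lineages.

The slide is premature, because the simulation may have deteriorated as the trees grew. Splatter does not make new branches move away from old ones, so added bifurcations increasingly bring non-adjacent segments together. These short-circuits hurt some methods much more than others.

She should build a nearest-neighbour graph for each dataset and calculate the fraction of edges joining true branches that share no branchpoint. This diagnostic is unvalidated, so she should also inspect embeddings coloured by true branch. Overlap in normalized expression and every embedding implicates the simulation, while overlap in one embedding implicates that embedding, which may need more dimensions.

Next she should plot the fraction against bifurcation count, and accuracy against the fraction within each count. Her main ranking should use the levels where short-circuits are rare, with the rest shown separately.

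Finally, she should repeat the checks and comparison with another simulator, such as PROSSTT, keeping cells per branch constant. A method belongs on the slide only if it leads on well-separated trees from both.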